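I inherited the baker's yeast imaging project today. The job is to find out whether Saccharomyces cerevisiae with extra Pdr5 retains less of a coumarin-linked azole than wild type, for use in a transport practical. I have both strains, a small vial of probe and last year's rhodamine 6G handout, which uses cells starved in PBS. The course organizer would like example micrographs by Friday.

I am tempted to swap dyes and keep the handout. However, in C. albicans, buffer loading can leave coumarin azoles undetectable regardless of glucose, and strain differences emerge in rich medium. Two dark slides would tell me nothing about Pdr5.

That guidance has a thin basis, and my species differs, so I will first put both strains through PBS, PBS plus 2% glucose, and YPAD. The YPAD cells get a 1:50 dilution from overnight culture and two hours shaking at 30 °C. Every tube then gets 1 µM probe for two hours before PBS washes. I will adopt a medium only if wild type lights up clearly.

Students also run late, and this probe is a working antifungal. Extended contact may loosen membranes and draw in extra probe. I need a time course at the lowest useful dose so I can set a firm stopping point ahead of any upturn.

I will score each image as cell mean minus background mean and average independent repeats. Rhodamine stays as the separate efflux check.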